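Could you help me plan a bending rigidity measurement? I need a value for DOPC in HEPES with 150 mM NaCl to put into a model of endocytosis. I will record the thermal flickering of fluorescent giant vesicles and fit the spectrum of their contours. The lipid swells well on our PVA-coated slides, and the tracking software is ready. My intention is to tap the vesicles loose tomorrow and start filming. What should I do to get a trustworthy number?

Tapping is the standard harvest in low salt, but in your buffer it releases dense clusters, because the vesicles grow as crowded domes attached to the PVA. Contacts constrain flickering and confuse contour tracking, which would compromise your rigidity. Sonicating instead gives smaller vesicles with tubules and debris.

Make fresh films with little lipid so that the vesicles develop apart. Try 5 µl of 1 mg/ml stock spread evenly over a 22 mm circle, about 1.3 µg/cm². Vacuum dry for at least two hours and swell for about an hour in 1 ml of your buffer.

Then, without tapping, ease 200 µl in and out of a pipette just above the surface. Take the suspension by cut tip to a chamber given five minutes with 3 mg/ml beta-casein.

Fit only isolated, visibly fluctuating vesicles without defects, expecting diameters of roughly 10 to 100 µm. The yield at this load has not been quantified, so inspect a transferred sample first. If you see bunches, cut the lipid further and avoid jolts. If you see tubules, slow your pipetting.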